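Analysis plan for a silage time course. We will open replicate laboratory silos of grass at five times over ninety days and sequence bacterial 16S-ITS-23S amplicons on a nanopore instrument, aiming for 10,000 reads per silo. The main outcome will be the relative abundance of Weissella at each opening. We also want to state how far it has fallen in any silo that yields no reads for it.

Convention would cap such silos at 3/N, or 0.03%, but long-amplicon profiling can miss a plentiful genus despite detecting it in other samples. That observation is unrepeated, comes from PacBio sequencing, and is not consistent across labs, so we will test our nanopore workflow directly. Two aliquots of a defined mock community including Weissella will go from extraction to classification. We will apply 3/N, for the included strains, only if both recover every member near its expected share. Otherwise, zeros will read "not detected by this workflow", without a ceiling until independently measured.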